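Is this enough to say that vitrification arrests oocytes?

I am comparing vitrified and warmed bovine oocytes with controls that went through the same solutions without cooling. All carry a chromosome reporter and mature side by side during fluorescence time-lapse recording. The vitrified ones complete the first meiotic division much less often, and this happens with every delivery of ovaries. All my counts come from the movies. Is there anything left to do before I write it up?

Mature some vitrified oocytes and some controls without filming them, and see whether the gap survives. Vitrification might leave an oocyte able to divide but less able to withstand hours of illumination or life in a stage chamber. Recording the groups side by side would then inflate the defect, or even produce it. That would happen with every delivery, so consistency and a small P value offer no protection.

Here is the full procedure.

1. Check your filmed controls against your normal incubator maturation rate. If they lag, suspect stress from imaging or handling. Continue even if they look fine, because vitrified cells may suffer under conditions that controls tolerate.

2. From each delivery, make four groups: vitrified filmed, vitrified unfilmed, control filmed and control unfilmed. Give them all the same reporter, medium and schedule.

3. At one common time, count polar bodies in every group. Make chromosome spreads too, as a polar body does not guarantee that chromosomes separated.

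4. Work out the control proportion dividing minus the vitrified proportion, once for filmed cells and once for unfilmed cells. The first gap minus the second estimates the interaction between vitrification and imaging. For its approximate standard error, calculate p(1−p)/n for each group, where p is the proportion dividing and n the number of oocytes, add the four values and take the square root. Look for agreement across deliveries.

5. Assign any unfilmed gap to vitrification. If there is none, and its confidence interval rules out a gap you would care about, the failure depends on imaging. In that case, keep some oocytes on the stage in darkness to distinguish light from chamber conditions, correct whichever is responsible, and confirm that division returns.

For now, you can write that fewer vitrified oocytes divided during live imaging, possibly because they are more sensitive to it.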